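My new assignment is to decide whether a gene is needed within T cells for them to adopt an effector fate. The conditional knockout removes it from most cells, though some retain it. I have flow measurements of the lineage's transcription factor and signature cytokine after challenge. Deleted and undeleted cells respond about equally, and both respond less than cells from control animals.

I should first ask whether these cells make their own inducing cytokine. If so, a defective majority could drag the intact minority down, and their similarity would not exclude an intrinsic requirement.

I need mixed marrow chimeras with distinguishable mutant and wild-type donors. The competent fraction will be 1 − md, where m is mutant share and d is deletion efficiency. I will start with m at one half and reduce it if wild-type cells respond weakly. Once they respond robustly, a mutant deficit in a paired, within-animal comparison means the requirement is intrinsic.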